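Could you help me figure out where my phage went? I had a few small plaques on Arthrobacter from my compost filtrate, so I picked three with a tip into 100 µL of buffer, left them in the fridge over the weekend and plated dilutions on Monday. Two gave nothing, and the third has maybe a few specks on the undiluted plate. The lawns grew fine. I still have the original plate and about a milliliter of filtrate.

My best bet is that the picks carried very little phage, since small plaques hold few particles and a tip can miss most of them. A weekend in the fridge rarely hurts, provided it was proper phage buffer with magnesium or calcium.

Go back to the original plate and take whole plugs with a cut tip. Soak each in 100 µL of phage buffer for an hour or two, then plate the same day, undiluted and at 1:10 and 1:100. Pick those specks too, and replate 100 µL of filtrate alongside a buffer-only control.

The phage may also just make plaques that are hard to see. Use fresh host, 1 to 2 mM calcium chloride and softer top agar, around 0.3%, and allow 20 minutes for adsorption. Stick to ordinary agar, since agarose at the same percentage sets firmer and can keep plaques small. Incubate at your original temperature and check daily for three days.

The other possibility is that some originals were bubbles or debris. Spot 5 µL of each pick on a fresh lawn, because clearing that you can pick and passage again confirms a phage.

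If those all fail, add half the remaining filtrate to 5 mL of young host culture with calcium, shake for one to two days, then filter and spot dilutions. Keep the rest refrigerated, along with the sealed original plate, which you can flood with buffer as a last resort.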